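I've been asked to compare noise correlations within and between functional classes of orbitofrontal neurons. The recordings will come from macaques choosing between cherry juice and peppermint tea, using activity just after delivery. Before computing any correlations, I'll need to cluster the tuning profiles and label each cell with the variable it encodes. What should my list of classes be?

Cells encoding the same variable share a tuning shape, apart from sign, so adjusted mutual information (AMI) can score labels against clusters. But its peak, excluding two-cluster solutions, gives about half regression's variables, and different ones. That comparison isn't like-for-like, and the true count is unknown.

My within-class pairs depend on that count. I'll first run both methods on simulations with planted variables, matching our trial types, correlations, noise and sessions. If AMI undercounts, I'll try regression's count; otherwise I'll take its peak seriously. I'll report correlations for every size's best subset.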